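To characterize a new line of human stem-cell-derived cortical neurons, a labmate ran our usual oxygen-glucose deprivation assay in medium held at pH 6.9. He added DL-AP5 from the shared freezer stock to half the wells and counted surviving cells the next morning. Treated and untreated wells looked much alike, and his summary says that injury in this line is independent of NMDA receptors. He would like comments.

The counts show only that DL-AP5 failed to protect. Under mild acidosis, its L-isomer shares glutamate's ability to enhance currents through the acid-sensing channel ASIC1a. Whether this cancels protection in these cells needs testing. He should rerun vehicle against 50 µM pure D-AP5, both alone and with 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, and assay medium glutamate. That control matters because even antagonists that leave ASIC1a alone can increase glutamate buildup during deprivation, driving more ASIC-dependent death. A benefit seen only alongside psalmotoxin-1 would suggest concealed NMDA receptor involvement.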